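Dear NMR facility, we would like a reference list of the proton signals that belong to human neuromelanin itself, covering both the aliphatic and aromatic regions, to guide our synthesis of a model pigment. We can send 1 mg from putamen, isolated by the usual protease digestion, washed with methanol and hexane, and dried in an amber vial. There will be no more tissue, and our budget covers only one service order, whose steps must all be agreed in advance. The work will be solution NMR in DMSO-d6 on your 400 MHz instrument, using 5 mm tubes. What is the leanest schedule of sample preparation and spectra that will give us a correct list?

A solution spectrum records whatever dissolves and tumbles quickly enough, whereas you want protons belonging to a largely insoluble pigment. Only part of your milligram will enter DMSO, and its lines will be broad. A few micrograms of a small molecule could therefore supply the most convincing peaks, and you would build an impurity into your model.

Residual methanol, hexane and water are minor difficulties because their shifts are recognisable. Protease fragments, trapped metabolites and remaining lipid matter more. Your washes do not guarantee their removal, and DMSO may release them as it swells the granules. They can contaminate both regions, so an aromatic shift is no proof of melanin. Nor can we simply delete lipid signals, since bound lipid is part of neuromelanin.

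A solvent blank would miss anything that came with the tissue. What would a tissue residue do that a bound group would not? It would wash out. Since most of your pigment will remain undissolved, we can offer the same pellet fresh DMSO repeatedly without needing more tissue. Free fragments and lipids should decline relative to the pigment, while bound lipid should keep appearing with it. This can also expose passengers large enough to diffuse slowly. The repeats must be booked now, because the first spectrum could look entirely convincing.

No calculation gives the number required. Two or three extractions is a working figure drawn from limited experimental evidence, and it tends to remove a tempting aromatic peak at 7.2 ppm. Following peak heights against the dolichol signal at 5.1 ppm will show whether your sample has settled.

Order four sequential extracts, stirring the pellet very slowly for 48 hours in 0.7 ml of fresh DMSO-d6 each time. Centrifuge and acquire identical long, water-suppressed proton spectra, with one solvent blank against the risk of recurring background. Base your model only on signals that persist, accepting that these may include no aromatic protons.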